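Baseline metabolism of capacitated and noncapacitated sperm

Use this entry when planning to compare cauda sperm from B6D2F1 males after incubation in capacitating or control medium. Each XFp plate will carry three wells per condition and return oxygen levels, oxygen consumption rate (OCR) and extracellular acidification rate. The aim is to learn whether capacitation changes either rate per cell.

1. Leave the plate uncoated. About 8 × 10⁶ unattached sperm per well give steady rates in either condition over a run of roughly 50 minutes.

2. Allow two mice per plate. We use more sperm than attachment protocols do because the temporary 2 µl measuring chamber holds just 1% of an even suspension. This load works, although it isn't a known optimum or minimum.

3. Finish the preincubations and prepare sperm at 100 × 10⁶/ml. Dispense 80 µl into six wells, reserving two blanks for background.

4. Spin at 1,300 × g for one minute in each orientation, so that you can remove the supernatant.

5. Add 200 µl of modified Tyrode's (pH 7.4, 37°C) to all wells and resuspend the cells. Replace its HEPES and bicarbonate with NaCl, because buffers mask acidification.

6. Equilibrate for 12 minutes. Program two minutes of mixing, one of waiting and three of measuring. Oxygen drops markedly during each reading and returns fully before the next.

7. Discard two cycles and average cycles three to six, when rates are steady.

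8. Inspect the wells for settled cells before disturbing them. Our calculation assumes even dispersion, which hasn't been established and which flat traces don't prove. Sperm lying beneath the sensor would inflate the result, so unequal settling could pass for a capacitation effect.

9. Mix each well and count 10 µl. Calculate rate per sperm = measured rate / (sperm per µl × 2 µl). Dividing by the whole load would include cells outside the chamber.

10. Before collecting comparison data, take a pilot plate through these steps with eight untreated cycles, followed by rotenone and antimycin A at 1 µM each to confirm mitochondrial respiration. If oxygen recovers incompletely, first try longer mixing or fewer cells. When raw oxygen recovers in every cycle, rates are flat from the third and the inhibitors lower OCR, run the experiment unattached.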